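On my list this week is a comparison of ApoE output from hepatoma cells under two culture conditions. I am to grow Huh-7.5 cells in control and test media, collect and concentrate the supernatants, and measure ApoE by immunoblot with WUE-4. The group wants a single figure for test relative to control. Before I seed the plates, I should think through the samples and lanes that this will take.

I need band intensity to mean the same thing in both conditions, and I cannot assume that it will. These cells secrete sialylated ApoE. WUE-4 detects it, but with less signal than it gives once the sialic acid is gone, and boiling in SDS does not erase the difference.

My instinct is that the control takes care of this. It does so only if the bias is equal on both sides, however, and ApoE sialylation responds to treatment. If my test condition raises it, I could see an apparent fall in output or miss a real rise. I have no evidence that the two conditions are equally sialylated, so I will remove the sugar first.

1. I will collect and concentrate both sets of medium identically, keeping enough for replicate digests.
2. I will divide each concentrate into matched aliquots. Half will get neuraminidase and half will get only buffer. The controls need enzyme too, since digesting just one side would create a signal difference of my own making.
3. I will hold all the tubes at 37°C for one hour, then add sample buffer and denature.
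4. I will run and blot them together, with loads matched for cell number and signals in the linear range.
5. I will look for the slow bands of the mock lanes to collapse into a faster band in the enzyme lanes. That is my evidence that digestion worked.
6. I will total all ApoE bands per lane and calculate test divided by control, separately for digests and mocks. If the ratios are further apart than replicate scatter allows, the undigested comparison is affected.

The digest improves detection, but it is not established how tightly the signal then tracks true amount. The figure I hand over will be the digested ratio, described as relative ApoE signal after neuraminidase.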